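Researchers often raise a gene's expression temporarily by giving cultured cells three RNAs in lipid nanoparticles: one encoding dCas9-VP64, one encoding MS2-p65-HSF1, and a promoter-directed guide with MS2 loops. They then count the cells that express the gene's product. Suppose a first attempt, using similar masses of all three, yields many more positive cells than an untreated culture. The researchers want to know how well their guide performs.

**1. Where do the positive cells come from?**

Some express the gene already, and some respond to activators recruited by the guide. Others may respond to surplus MS2-p65-HSF1 (MPH), which can activate a promoter without targeting despite having no DNA-binding domain. It may act freely once the MS2 loops are full, though that explanation is unproven.

**2. Which comparison isolates the guide's contribution?**

Replace the guide with a scrambled one that retains the loops, keep everything else identical, and subtract its percentage of positive cells from the targeting guide's. Untreated cultures miss MPH background, so the first attempt cannot show whether the guide works at all.

**3. How should the mixture be set before judging performance?**

Begin with dCas9-VP64, MPH and guide at 0.8 : 0.00625 : 1 by mass. Equal masses supply over a hundred times as much MPH per unit of guide. Because this ratio has been little tested across promoters, formulate each RNA individually and vary just MPH, covering zero and 0.1–100 ng per 100,000 cells with both guides. Adopt the smallest amount that gives an almost maximal difference and negligible scrambled activation. Confirm this after packaging the RNAs together.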